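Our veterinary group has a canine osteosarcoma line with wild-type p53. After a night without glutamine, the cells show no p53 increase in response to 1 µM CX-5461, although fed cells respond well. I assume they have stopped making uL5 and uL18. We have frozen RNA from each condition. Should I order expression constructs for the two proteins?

Assay that RNA first, using canine 5′ external transcribed spacer primers. Glutamine-deprived cells can keep making both proteins while 1 µM simply fails to reduce pre-rRNA.

If levels match the deprived vehicle control, run an 8-hour dose series up to 10 µM without glutamine, reading pre-rRNA and p53 together. Take the lowest dose that changes both. About 10 µM can achieve this in colorectal cells, but your line needs its own check, including γH2AX for DNA damage. Consider constructs only if pre-rRNA drops and p53 still doesn't rise.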